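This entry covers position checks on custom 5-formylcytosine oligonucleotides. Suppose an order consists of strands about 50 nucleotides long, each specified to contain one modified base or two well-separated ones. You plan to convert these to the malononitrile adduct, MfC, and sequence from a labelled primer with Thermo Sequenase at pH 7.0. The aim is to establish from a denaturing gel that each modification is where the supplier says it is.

Most people would reach for more dATP, reasoning that MfC reads as T. In fact, the enzyme inserts both A and G there, and A makes it pause. The stalled strands form bands that look like sequencing signals, so the mix should lean towards G.

1. Prepare final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. This is the most important step, because it sends more strands through the adduct by G insertion. Some pausing will survive it.

2. Hold the buffer at pH 7.0. G competes better here than in alkaline buffer. The analogue in step 4 also relies on protonation at this pH to discriminate against T.

3. Set out six tubes, each with 3 pmol primer and 4 pmol template. Give the first four 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, respectively. These supply the ordinary ladder.

4. Give the fifth 112.5 µM 3,7-dideaza-ddATP, which marks MfC selectively. Without it, the partial ddGTP termination at MfC could lead you to record a C.

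5. Leave terminators out of the sixth. It reveals where the enzyme stops unaided.

6. Add 2 U enzyme per tube, in a final 10 µL, and incubate for two hours at 60 °C. Run the products side by side so that band positions can be compared.

7. Inspect the fifth lane at template T positions. If bands appear there, repeat with less analogue to restore selectivity.

8. If the sixth lane still shows heavy stalling, examine the stalled product by mass spectrometry. Should it carry an inserted A, our first try would be a dATP:dGTP ratio below 1:4, though that is only a bet.

9. Compare lanes five and six at each specified site. Sign off the position only when the analogue band is clearly the stronger.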